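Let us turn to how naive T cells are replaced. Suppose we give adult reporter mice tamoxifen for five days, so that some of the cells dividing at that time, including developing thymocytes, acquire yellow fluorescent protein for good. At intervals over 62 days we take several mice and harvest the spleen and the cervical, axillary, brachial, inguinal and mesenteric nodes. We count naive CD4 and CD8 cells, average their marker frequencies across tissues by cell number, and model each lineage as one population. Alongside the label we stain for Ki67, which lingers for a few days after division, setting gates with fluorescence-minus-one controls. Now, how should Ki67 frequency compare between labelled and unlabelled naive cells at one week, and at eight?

Our two markers keep different clocks. The yellow label permanently records division during the tamoxifen pulse, whereas Ki67 reports division within the last few days. Naive T cells in adult mice rarely divide, so most of their Ki67 is left over from proliferation in the thymus and marks them as recent arrivals.

Before averaging, we should ask whether spleen and nodes might hold cells with different histories. That would matter if cells stayed in one organ for longer than the markers take to change. But naive cells leave a node within roughly half a day to a day, and the spleen sooner, so they move several times while Ki67 fades and dozens of times over the experiment. We are sampling one well-mixed pool, and weighting by cell number describes it properly.

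At one week, then, we expect Ki67 to be much more frequent among labelled cells. They have all divided recently, and many have just left the thymus, while the unlabelled population is dominated by older, resting cells.

By eight weeks, that excess should have disappeared. The labelled wave has largely passed through the thymus, and its members have long since lost their inherited Ki67. New emigrants are now mostly unlabelled, so the order may even reverse slightly. In both CD4 and CD8 lineages, we should find Ki67 low in both fractions, with labelled cells at or below the unlabelled level.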